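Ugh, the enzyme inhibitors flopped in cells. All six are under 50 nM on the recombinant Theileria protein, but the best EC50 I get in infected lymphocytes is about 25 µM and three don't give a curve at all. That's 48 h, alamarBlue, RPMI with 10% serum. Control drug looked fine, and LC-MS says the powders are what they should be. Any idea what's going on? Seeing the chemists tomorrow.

You don't yet know that they flopped. alamarBlue mostly measures the host, which can keep growing for days despite a substantial fall in parasite load. Treat with all six at 10 µM for 48 h alongside DMSO and buparvaquone (50 ng/mL), then count parasite nuclei per cell on DAPI-stained cytospins, at least 50 cells each.

If the counts are unchanged too, most likely too little compound reaches the schizont. In order, I'd check:

1. Permeability may be poor or efflux high. Measure cell-associated compound by LC-MS, and ask for less polar analogues or prodrugs.
2. Serum may bind or degrade them. Compare 2% and 10% serum with matched controls, and measure stability in medium.
3. Cellular substrate may outcompete them. Repeat the enzyme assay at physiological substrate levels, adding 0.01% Triton to exclude aggregation.
4. Killing may be slow. Extend to 96 h and recount.

Run uninfected cells too, since the 25 µM effect may just be host toxicity.

Tell the chemists tomorrow that antiparasitic activity is still undetermined, and ask for logD, pKa and solubility before pursuing more potency. If exposure proves adequate and parasite counts hold steady, question whether the schizont needs this enzyme.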